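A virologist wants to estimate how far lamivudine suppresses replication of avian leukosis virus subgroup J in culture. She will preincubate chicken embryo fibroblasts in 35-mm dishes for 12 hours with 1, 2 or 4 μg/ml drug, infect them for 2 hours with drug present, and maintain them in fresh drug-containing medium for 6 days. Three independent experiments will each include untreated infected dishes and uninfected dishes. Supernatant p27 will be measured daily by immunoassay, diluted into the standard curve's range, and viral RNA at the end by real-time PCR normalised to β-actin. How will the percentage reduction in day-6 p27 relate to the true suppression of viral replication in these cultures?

Supernatant p27 reports capsid released by cells, so the question is whether anything besides reduced infection could move it. Lamivudine could do so by harming the fibroblasts, and β-actin normalisation of the RNA would not protect the p27 result. However, 1–4 μg/ml is about 4–17 μM, and lamivudine is a poor substrate for host polymerases, generally becoming cytotoxic only at far higher concentrations. Mimicking substantial suppression would take a comparable loss of cells or their output, which is unlikely here. Intact monolayers and a fall in viral RNA per unit of β-actin would support that.

The materials could also supply p27 of their own. Some chicken embryos express endogenous retroviral capsid that the assay recognises, and a little inoculum may remain after infection. Either would create a floor that understates suppression. Your uninfected dishes measure the endogenous contribution, while medium replacement and six days of virus growth should make the inoculum negligible. This background matters mainly if treated values approach it.

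Finally, lamivudine blocks new infections without stopping production from established proviruses, so treated cultures could begin to catch up if the controls became fully infected early. Having drug present before, during and after infection limits that escape, and your daily samples will show whether the gap narrows. Diluting into the standard range already prevents an artificial plateau from the assay itself.

I would expect the percentage reduction in day-6 p27, after subtracting the uninfected background, to be a fair estimate of the suppression of virus production in these cultures, with the viral RNA broadly agreeing. Keep medium changes identical across dishes, and describe the figure as suppression over six days of spreading infection, which differs from inhibition per replication cycle. If the daily curves do converge late, report the earlier rising phase alongside it.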